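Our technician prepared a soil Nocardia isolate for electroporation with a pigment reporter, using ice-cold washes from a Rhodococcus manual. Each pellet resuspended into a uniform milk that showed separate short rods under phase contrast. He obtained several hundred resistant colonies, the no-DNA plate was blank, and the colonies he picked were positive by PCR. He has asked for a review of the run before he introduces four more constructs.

Most people would simply repeat the cold preparation, and that is the right choice here. Room-temperature washes are worth testing when chilled cells form stubborn clumps and transform poorly, probably because the clumps restrict access to DNA. His cells remained separate throughout washing and gave ample confirmed transformants, so the borrowed procedure suits this isolate. He should keep the same washes and pulse for all four constructs, continuing with the no-DNA control and PCR confirmation.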